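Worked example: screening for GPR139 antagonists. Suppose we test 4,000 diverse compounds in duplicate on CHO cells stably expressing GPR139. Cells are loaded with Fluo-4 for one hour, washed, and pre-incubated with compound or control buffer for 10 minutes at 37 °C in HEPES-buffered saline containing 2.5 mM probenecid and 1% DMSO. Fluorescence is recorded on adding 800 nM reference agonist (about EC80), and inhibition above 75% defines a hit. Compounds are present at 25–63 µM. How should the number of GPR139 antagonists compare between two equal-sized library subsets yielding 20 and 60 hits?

The hit count combines true antagonists with anything else that suppresses the Fluo-4 response. Three times as many hits implies three times as many antagonists only if the true fraction is similar in both subsets.

At 25–63 µM, diverse compounds can damage membranes, deplete calcium stores, inhibit downstream signalling or interfere with fluorescence. Duplicates reproduce these effects faithfully. If each subset contains 2,000 compounds, the hit rates are 1% and 3%, so an extra 2% of interfering compounds explains the entire gap. That is quite plausible at these concentrations, particularly in a more lipophilic subset, while true antagonists are usually much rarer.

GPR139 agonists could also score by desensitising the receptor or emptying stores during pre-incubation. They are probably a smaller contribution unless one subset resembles known ligands.

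The antagonist numbers therefore cannot be ranked from these counts. Most hits in both subsets are probably nonspecific, and either could contain few antagonists or none. All 80 should be retested against an unrelated calcium response in the same cells, such as ATP acting on endogenous P2Y receptors, with recording during compound addition to reveal agonism. Only selective, concentration-dependent inhibitors should enter the comparison.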